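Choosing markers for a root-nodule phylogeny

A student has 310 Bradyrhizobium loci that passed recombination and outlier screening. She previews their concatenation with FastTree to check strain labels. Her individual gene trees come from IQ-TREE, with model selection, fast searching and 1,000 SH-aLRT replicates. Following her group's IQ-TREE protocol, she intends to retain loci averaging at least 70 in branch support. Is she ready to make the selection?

The supports being filtered come from IQ-TREE, the program for which the threshold was set. Trouble arises when such a threshold is transferred to FastTree gene trees, whose much higher supports can let almost every locus through. Here FastTree supplied only a preview, which contributes nothing to any locus score.

She can proceed. For each gene tree, she averages all internal supports, counting zeros, and keeps the locus if the mean reaches 70. She then records the fraction retained and analyses the concatenation in IQ-TREE with model selection and several independent searches.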